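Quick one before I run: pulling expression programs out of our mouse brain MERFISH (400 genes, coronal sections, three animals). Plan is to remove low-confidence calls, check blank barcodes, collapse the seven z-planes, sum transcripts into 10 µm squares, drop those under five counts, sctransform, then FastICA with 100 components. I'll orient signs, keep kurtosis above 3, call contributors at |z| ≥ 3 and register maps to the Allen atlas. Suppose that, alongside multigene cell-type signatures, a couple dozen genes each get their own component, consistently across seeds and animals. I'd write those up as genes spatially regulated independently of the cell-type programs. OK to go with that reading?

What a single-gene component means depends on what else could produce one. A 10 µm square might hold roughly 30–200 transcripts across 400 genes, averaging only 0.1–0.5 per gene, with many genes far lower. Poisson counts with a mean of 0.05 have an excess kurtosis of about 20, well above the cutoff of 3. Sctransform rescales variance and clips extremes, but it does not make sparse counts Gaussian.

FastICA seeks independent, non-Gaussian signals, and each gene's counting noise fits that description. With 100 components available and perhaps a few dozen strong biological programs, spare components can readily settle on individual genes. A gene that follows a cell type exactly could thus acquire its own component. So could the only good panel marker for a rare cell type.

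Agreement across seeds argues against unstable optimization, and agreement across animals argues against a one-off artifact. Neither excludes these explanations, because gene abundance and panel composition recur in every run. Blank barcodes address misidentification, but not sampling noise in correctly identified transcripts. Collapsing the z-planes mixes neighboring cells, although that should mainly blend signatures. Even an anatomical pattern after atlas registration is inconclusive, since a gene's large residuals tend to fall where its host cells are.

Does the input have to be this sparse? Counts scale with bin area, so moving from 10 to 40 µm raises a mean of 0.05 to 0.8 and lowers its Poisson excess kurtosis from 20 to about 1. Counting noise then attracts ICA much less, while covariation among a cell type's genes becomes easier to detect. Larger squares mix cells, but separating mixtures is what ICA does.

The proposed reading should be rejected for now, because bin width alone could produce the result. Sweep 10, 20, 30, 40 and 60 µm, counting single-contributor components and checking whether these genes join multigene signatures. Base the analysis on a width safely above any sharp rise in that count, provisionally 40 µm, that still recovers the expected scattered cell types.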